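To find out how quickly inhaled particles cross the lung lining, people spray them onto cultured cells and collect what emerges underneath. But cell lines cover themselves with different depths of liquid. A deeper layer possibly delays arrival, making the cells look sluggish. Generally, treating samples identically can let their dimensions leak into a measurement of their function.

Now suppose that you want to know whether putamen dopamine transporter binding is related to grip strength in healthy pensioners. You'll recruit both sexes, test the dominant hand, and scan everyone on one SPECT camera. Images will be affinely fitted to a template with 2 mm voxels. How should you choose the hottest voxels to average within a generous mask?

You might take the same number from everybody, like giving each culture the same dose. But your hidden dimension is head size, and here the mechanism is known. The striatum grows only as intracranial volume^0.4, so a small head, blown up to template size, carries an oversized one. A fixed count skims its hottest centre and inflates the ratio. Women tend to have smaller heads and weaker grips, so you could wrongly link high binding with weakness.

Let the count follow the stretching instead. Find DET, the determinant of the affine from native to template millimetres, and use 1250 × DET^0.6 voxels, rounded. That's about 1,320 for a large head at 1.1, and 1,780 for a small one at 1.8. Make sure your masks comfortably hold the largest count.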